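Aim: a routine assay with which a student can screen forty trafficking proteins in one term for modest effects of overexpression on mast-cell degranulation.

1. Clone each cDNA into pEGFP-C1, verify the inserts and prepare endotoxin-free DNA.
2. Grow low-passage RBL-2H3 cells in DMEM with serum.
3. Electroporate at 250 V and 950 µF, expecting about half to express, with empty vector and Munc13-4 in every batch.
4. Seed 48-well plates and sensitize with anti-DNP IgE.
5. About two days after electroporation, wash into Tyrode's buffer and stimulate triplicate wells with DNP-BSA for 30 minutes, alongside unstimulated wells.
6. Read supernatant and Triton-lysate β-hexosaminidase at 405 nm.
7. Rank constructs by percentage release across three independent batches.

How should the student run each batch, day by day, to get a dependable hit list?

Before drawing up the calendar, let's ask which cells produce our signal. Every cell releases β-hexosaminidase, but only about half express the construct. As a rough illustration, if a protein lowers release from 40% to 30%, the well reads 35%. If only a fifth express it, the well reads 38%. Forty inserts will differ in size, toxicity and expression, so our ranking could reflect transfection as much as biology, with modest effects lost in ordinary well variation.

Do the controls rescue us? The Triton lysate corrects for cell number and enzyme content, and unstimulated wells reveal leakage, but neither isolates expressing cells. Munc13-4 may show that a strong effect is detectable without validating weaker ones, and three batches will reproduce any consistent dilution. Two days is reasonable for recovery and expression. The N-terminal tag may disable some proteins, but that is a tolerable screening limitation. Sorting would solve the dilution, though at a heavy cost for forty constructs. Measuring degranulation cell by cell uses the GFP we already have.

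On day one, we would split low-passage cells so they are growing well. On day two, we electroporate about ten constructs plus empty vector and Munc13-4, then seed. On day three, we replace the medium and sensitize overnight with IgE. On day four, we wash into Tyrode's and stimulate for thirty minutes alongside unstimulated wells. We then chill, gently detach, stain intact cells for surface CD63 with a far-red antibody and a viability dye, and run flow cytometry. On day five, we compare the stimulated increase in live GFP-positive and GFP-negative cells within each well, using matched GFP gates and normalizing to empty vector. Twelve such batches cover everything three times.

We should run that schedule with one change, replacing bulk enzyme release with GFP-gated surface CD63 as the ranking measurement. I am quite confident that the bulk assay would risk missing or misordering the modest effects we want.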